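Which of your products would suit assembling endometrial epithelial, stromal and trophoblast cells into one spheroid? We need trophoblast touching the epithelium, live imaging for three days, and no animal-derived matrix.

I'd choose a non-adherent, round-bottom 96-well plate with a thin, clear base, which gives you one trackable spheroid per well without added matrix. I don't have a catalogue here to confirm a product name, so check for that specification, a synthetic coating and a base that suits your objective's working distance.

Assemble in stages, because mixing everything together lets the cells sort unpredictably. As a starting point, seed 1,000 to 2,000 stromal cells, spin at 100 g for three minutes, and allow 24 hours to compact. Add a similar number of epithelial cells and give them one to two days to cover the core. Then add 200 to 500 trophoblast cells, or one small preformed spheroid. Confirm epithelial coverage in spare wells first, since gaps let trophoblast contact stroma directly.

Label the populations with different reporters or dyes, and image every 30 to 60 minutes at low power with temperature, humidity and CO2 control. Fill the outer wells with PBS to limit evaporation, and pilot your shared medium on each cell type.

Agarose or PEG microwells on glass are better for many replicates or less drift. If epithelial coverage stays poor, or you need to study outgrowth, try a synthetic PEG gel with adhesion peptides. Remember that organoids expanded in Matrigel can carry some over.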